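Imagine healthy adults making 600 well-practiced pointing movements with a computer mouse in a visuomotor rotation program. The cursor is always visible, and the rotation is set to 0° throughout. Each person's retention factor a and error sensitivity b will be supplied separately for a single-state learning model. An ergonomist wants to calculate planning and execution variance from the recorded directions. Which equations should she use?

A planning fluctuation lingers into the next movement, while an execution fluctuation affects it only through correction. Variance and lag-one autocovariance can therefore separate them.

Pooling those statistics across trials would hide real changes during adaptation to a 45° rotation, when variance grows. Here the rotation is zero and the skill is practiced, so no adaptation builds up and the usual stationary derivation applies.

Write the centered direction as y = x + ε and the next plan as ax − by + η. Let ε have execution variance R, η have planning variance Q, and x have variance P.

The direction's variance is V = P + R. Multiplying successive directions and taking expectations gives lag-one autocovariance C = aP − bV. Stationarity requires P = (a − b)²P + b²R + Q. Solving gives

P = (C + bV)/a,

R = V − P,

Q = [1 − (a − b)²]P − b²R.

She should measure V and C over each person's whole series and report the resulting constant Q and R.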